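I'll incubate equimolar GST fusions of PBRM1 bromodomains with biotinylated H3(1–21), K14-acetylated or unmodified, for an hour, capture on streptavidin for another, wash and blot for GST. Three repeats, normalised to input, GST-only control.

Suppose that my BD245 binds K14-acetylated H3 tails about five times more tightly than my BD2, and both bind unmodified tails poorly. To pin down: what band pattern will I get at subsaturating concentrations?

Expect the strongest band for BD245 with K14-acetylated peptide and a clearly weaker band for BD2 with the same peptide. Both unmodified-peptide lanes should be faint or blank, and GST alone should be blank with either peptide. BD245 will run higher than BD2 because it is the larger fusion.

Well below saturation, the fraction of protein bound is approximately proportional to affinity. With equimolar proteins and the same amount of peptide, roughly five times more BD245 should therefore be bound before washing. The gap narrows as concentrations approach the BD245 dissociation constant. Each fusion carries one GST tag, and normalising to its own input corrects for differences in transfer and detection. The two hours of incubation are ample for these interactions to equilibrate.

Could GST dimerisation distort the comparison by letting a fusion grip two peptides on a bead? It can improve retention, but both constructs have the same tag and meet the same peptide density, so there is no good reason for it to reverse their order. Washing tends to remove more of the faster-dissociating complex, probably BD2, which would widen the gap.

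The input-normalised pattern across the three repeats should be BD245 with K14ac highest, BD2 with K14ac next, and the unmodified and GST-only lanes near background. The difference between the two acetylated lanes should be severalfold, though not necessarily exactly five.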